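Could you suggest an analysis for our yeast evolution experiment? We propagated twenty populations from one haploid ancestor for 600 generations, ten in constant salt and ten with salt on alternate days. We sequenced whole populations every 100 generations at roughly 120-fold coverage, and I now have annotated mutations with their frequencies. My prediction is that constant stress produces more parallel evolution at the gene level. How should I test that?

Above all, separate mutations detected at a single time point from those detected repeatedly, and test your prediction with and without the former. Alternating salt might produce more short-lived variants, or its libraries might contain more errors. Either could make it look less parallel even if lasting changes are equally repeatable.

1. Remove ancestral, synonymous and low-frequency calls. For each exact mutation, count the samples containing it within its population. Do this before grouping by gene, because two different one-off mutations in a gene are not persistence.
2. Give each population a full gene set and a persistent set, the latter built from mutations with at least two detections. They need not have fixed.
3. Count the genes found only in the full set, and plot that number against salt regime, coverage and sequencing batch.
4. Calculate Jaccard similarity, J = |A∩B| / |A∪B|, for the 45 pairs within each regime. Subtract the alternating mean from the constant mean, separately for each kind of set.
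5. Reassign whole populations to two groups of ten several thousand times, recalculating the difference to obtain a permutation P value. The pairs are not independent, so a t-test on them is unsuitable.
6. Repeat after restoring high-frequency mutations that first appeared at generation 600, which had no opportunity for a second detection.
7. Present both effect sizes and P values, and judge lasting parallelism from the persistent sets.

A frequency cutoff is no substitute, since a variant can clear it once and disappear. Subtracting chance overlap also fails, because that overlap is tiny across some 6,000 genes and the union stays inflated.

If the difference falls towards zero and the less similar regime has more transient-only genes, transients probably explain it. If it holds, they are not the whole cause. A nonsignificant result would not establish equality, and persistent mutations may still be hitchhikers or recurring mapping errors.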